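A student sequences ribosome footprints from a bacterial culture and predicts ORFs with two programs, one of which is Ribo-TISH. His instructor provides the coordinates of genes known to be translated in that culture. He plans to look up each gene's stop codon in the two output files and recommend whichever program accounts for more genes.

**Question 1. Why might his plan favor the wrong program?**

Ribo-TISH's bacterial predictions are often short fragments lying within genes. An in-frame call spanning just the final tenth of a gene has the same stop as a complete call, so his lookup rewards both equally.

**Question 2. What should he calculate instead?**

He should find the fraction of translated genes with at least 70% reciprocal overlap, meaning that the shared region makes up 70% or more of both the gene and one prediction on its strand. The numerator comes from `bedtools intersect -u -s -f 0.7 -r -a known_cds.bed -b predicted.bed | wc -l`. Stop identity is useful as an extra requirement for frame. The cutoff is a practical choice that allows some start-site error, and passing it does not prove the start correct.

**Question 3. How can he tell whether his own predictions are truncated?**

He should recalculate at 1% and 90% and present all three results. Full-length calls give similar values throughout, whereas fragments score well only at 1%. Viewing the genes that drop out will distinguish nested fragments from calls on overlapping neighbors.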